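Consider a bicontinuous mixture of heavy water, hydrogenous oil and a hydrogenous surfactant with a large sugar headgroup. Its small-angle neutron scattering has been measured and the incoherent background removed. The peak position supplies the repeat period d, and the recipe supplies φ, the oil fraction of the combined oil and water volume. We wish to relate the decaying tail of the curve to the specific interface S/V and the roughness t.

A step blurred over width σ scatters as Kq⁻⁴exp(−q²σ²). Suppose, as is plausible but unproven, that headgroups add a film term, giving I ≈ (Kq⁻⁴ + Bq⁻²)exp(−q²σ²). For small Bq²/K, this becomes Kq⁻⁴exp[−q²(σ² − B/K)]. Hence fitted t² ≈ σ² − B/K understates roughness, while leftover excess inflates K and thus S/V.

The simple model requires constant q⁴exp(q²t²)I, so plot that against q. Geometry requires (d/2)(S/V)/[φ(1−φ)] ≈ 6–7, so distrust higher results. Given a plateau, report apparent values. Without one, as can happen for salt-free, deprotonated di-rhamnolipid, withhold them.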